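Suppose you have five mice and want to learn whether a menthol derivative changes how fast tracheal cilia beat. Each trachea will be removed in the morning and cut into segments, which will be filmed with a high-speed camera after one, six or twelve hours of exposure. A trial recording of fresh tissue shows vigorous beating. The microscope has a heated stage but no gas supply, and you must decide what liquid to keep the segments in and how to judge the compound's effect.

Most people would reach for Dulbecco's phosphate-buffered saline and compare each recording with the morning baseline. Both choices mislead. Cilia slow over hours in glucose-free salts, even with calcium, magnesium and buffer present. With glucose they keep going for twelve hours, but speed up by roughly a third. Either change could be mistaken for a drug effect. Potassium and glucose are the additions that matter, so proceed as follows.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose in water and make up to one liter. This gives 150, 4.15 and 10 mM, respectively. Add calcium or buffer only if your question depends on extracellular calcium or controlled pH.
2. Dissect, hold and image in this solution. Even brief contact with cold plain saline can stop over a third of the beating cells.
3. Hold the segments at 37–37.5 °C without added CO₂. Do not refrigerate those awaiting their turn, because several cold hours can cost nearly half the beating cells.
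4. Reserve an untreated segment from each mouse for every time point.
5. Film one second at about 300 frames per second to obtain frequency.
6. Film ten seconds at 30 frames per second to count beating cells and track 1 µm beads. Divide each bead's net displacement by its path length. Fresh tissue exceeds 0.9, whereas about 0.2 indicates Brownian motion. This check matters because scattered survivors can beat normally while moving no fluid.
7. Compare each treated segment with the untreated one from the same mouse and hour.

The evidence for this bath is limited and covers frequency only. Before committing your animals, run a twelve-hour pilot beside L-15 with 10% fetal bovine serum, checking drift, flow, viability and pH. Expect an unexplained rise in that medium too. Do not assume the recipe extends to longer sessions, cultured cells or human tissue.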